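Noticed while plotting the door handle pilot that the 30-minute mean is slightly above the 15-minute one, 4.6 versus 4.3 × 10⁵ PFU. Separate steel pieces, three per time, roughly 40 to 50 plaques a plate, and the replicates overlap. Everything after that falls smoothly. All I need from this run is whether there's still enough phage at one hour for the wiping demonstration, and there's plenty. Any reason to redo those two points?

No, there's no reason to redo them. At 40 to 50 plaques, counting chance alone gives about 15% variation per plate, and about 12% on the difference between two means of three plates. Your difference is only 7%, even before allowing for pipetting and recovery from separate pieces of steel. Any loss over those 15 minutes was simply too small to see.

Plot the points as measured, with the individual replicates showing, and go ahead with the demonstration using the same stock, spot volume and drying conditions. On the day, include an unwiped piece sampled at the same time as the wiped ones, so that natural decay isn't credited to the wipe. Plate the wiped samples undiluted as well as diluted, since their counts may be much lower.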